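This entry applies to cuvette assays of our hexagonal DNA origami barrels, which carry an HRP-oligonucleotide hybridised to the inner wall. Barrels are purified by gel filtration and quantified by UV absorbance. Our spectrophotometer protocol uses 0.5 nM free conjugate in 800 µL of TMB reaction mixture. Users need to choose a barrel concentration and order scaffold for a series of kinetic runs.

Measure the barrels' activity before fixing quantities. Substituting 0.5 nM barrels is unreliable because absorbance includes empty ones and the interior may alter catalysis. Open tubes at pH 5 can run about fivefold slower per mole with oPD, and slower still with TMB. Well-loaded closed cages can give nearly tenfold faster turnover with ABTS at pH 7.5. Experience differs among labs and the cause is untested, so neither figure predicts our barrels.

1. Provide several capture strands, even for one enzyme. Using one instead of four can cost about two thirds of the rate.

2. Prepare independent loadings, so that the estimate reflects variation between preparations.

3. Take barrels without capture strands through the same loading and purification. A little residual free HRP can dominate the trace, so improve the cleanup if this control is appreciably active.

4. Add empty, non-capturing barrels to the free reference, and match pH, salts and solvent. This keeps differences in the mixture out of the comparison.

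5. Record traces at about 0.1, 0.3, 1, 5, 10, 20 and 40 times the free concentration. This range accommodates either a gain or a loss.

6. From blank-corrected initial slopes, divide the rate per mole of barrels by the rate per mole of free conjugate. This ratio, r, governs the whole order.

7. Use 0.5/r nM barrels. Do not correct again for occupancy, which r already includes. Extra substrate is unlikely to rescue a low rate, because Michaelis constants tend to shift only moderately.

8. Calculate picomoles as nM × 800 × number of cuvettes / 1000. Add pilots and repeats, then divide by fractional recovery to cover purification losses. If ordering must come first, 10–20 times the free concentration is an unmeasured budget allowance for TMB, to be replaced after the pilot.

9. Confirm the colour at the planned reading time, since matching initial slopes does not guarantee matching endpoints.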